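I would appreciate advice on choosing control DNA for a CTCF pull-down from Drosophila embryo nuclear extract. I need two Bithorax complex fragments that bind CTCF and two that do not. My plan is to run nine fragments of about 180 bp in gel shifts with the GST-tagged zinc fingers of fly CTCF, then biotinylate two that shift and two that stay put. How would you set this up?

I would change the protein, chiefly for the sake of your two negatives. Certain Bithorax fragments stay put with the 11 fingers although they shift with full-length CTCF supplied at the same mass. Choose one of those and your supposed background control could capture CTCF from the extract, making a sound pull-down look nonspecific. Good shifts from neighbouring fragments would not exclude this.

First, produce full-length GST-CTCF. Bacteria make it in active form, so you can keep your expression system.

Next, test all nine fragments, with 0.2 μg per reaction as your opening amount. Include any that someone has already written off using the fingers, because their status is still unknown. Alongside them, run a proven site, which must shift, and an unrelated probe and a GST-only reaction, which must not.

This selects controls for binding to naked DNA, which suits a pull-down. You would add ChIP to say that the sites are occupied in embryos. Biotinylate two fragments that shift clearly with the full-length protein and two that it leaves free.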